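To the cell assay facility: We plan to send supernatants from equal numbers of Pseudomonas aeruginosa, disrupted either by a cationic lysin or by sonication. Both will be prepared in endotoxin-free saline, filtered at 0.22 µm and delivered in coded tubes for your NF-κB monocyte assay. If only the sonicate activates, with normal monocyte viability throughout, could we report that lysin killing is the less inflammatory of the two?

Thank you for asking in advance. A flat signal usually raises fears of poisoned reporter cells, but normal viability would dispose of that.

Our concern is that two differently made samples pass through one selective step. Identical handling does not give identical recovery when the groups differ in the property being selected. Ecologists meet this logic when they drop sparse fossil sites before scoring a range map: one uniform cutoff can fall mainly on places predicted unsuitable, and so change the score.

Your cutoff is pore size. If lysin leaves the stimulants in larger pieces than sonication does, fewer will reach us, and you would credit the enzyme with the filter's work.

You could therefore report only a difference in filterable activity. Supernatant from lysin-killed P. aeruginosa can be clearly active before 0.22 µm filtration and inactive afterwards. Lysin-bound aggregates are a possible explanation, and the evidence is narrow, so the loss needs measuring for your enzyme. Please send both preparations unfiltered, with matched filtrates for comparison. First plate 100 µL of each, neutralizing any lysin, and confirm that nothing grows overnight at 37°C. The sonicate must pass too. If there are survivors, treat harder or start with fewer bacteria in both groups. We will then compare the treatments using the unfiltered samples.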